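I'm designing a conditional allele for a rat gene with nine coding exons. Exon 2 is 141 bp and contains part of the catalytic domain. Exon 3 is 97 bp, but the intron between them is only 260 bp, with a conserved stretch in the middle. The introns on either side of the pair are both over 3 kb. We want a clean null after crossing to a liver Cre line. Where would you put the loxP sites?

I'd flank exons 2 and 3 together, with one loxP site in intron 1 and the other in intron 3, in the same orientation. Cre then removes 238 bp of coding sequence, taking out part of the catalytic domain and shifting the frame. Deleting exon 2 alone would leave an in-frame protein lacking 47 amino acids, and either single-exon design puts a site in the short intron, where it could disturb splicing or the conserved element.

Start about 300 to 500 bp upstream of exon 2 and a similar distance downstream of exon 3, choosing poorly conserved, nonrepetitive sequence. That gives a floxed region of roughly 1.1 to 1.5 kb, which should excise efficiently. If you're targeting ES cells, put an FRT-flanked selection cassette beside the downstream site and remove it with Flp. For zygote CRISPR, use one donor carrying both sites, and confirm by sequencing in the F1 that they are intact and on the same allele.

Before ordering, translate the exon 1 to exon 4 product. The new stop should lie more than 55 nucleotides upstream of the last exon junction to trigger nonsense-mediated decay. Check also for alternative liver promoters, downstream start codons and exon skipping that restores the frame. Any such product would still lack part of the catalytic domain, but if it could retain another function, consider extending the deletion and recalculate the frame. The conserved stretch will be deleted too, so check whether it is an annotated small RNA or enhancer.

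Confirm that homozygous floxed rats express the gene normally without Cre, then measure RNA and protein or activity after the cross, using Cre-negative floxed littermates as controls. Expect some unrecombined allele in whole liver, because a hepatocyte Cre spares endothelial, Kupffer and stellate cells. Purified hepatocytes give the true efficiency. If deletion is incomplete there, use animals with one floxed and one deleted allele, so Cre has only one copy to remove.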